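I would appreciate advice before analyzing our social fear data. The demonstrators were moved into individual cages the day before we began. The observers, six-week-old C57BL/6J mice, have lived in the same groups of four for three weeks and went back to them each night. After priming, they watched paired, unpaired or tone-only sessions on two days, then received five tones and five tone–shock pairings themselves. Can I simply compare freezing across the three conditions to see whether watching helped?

Yes, the ordinary comparison is right. Individual caging becomes a concern when C57BL/6J observers live alone from the day before viewing, since that can weaken their own later conditioning. In your experiment only the demonstrators lived alone. The animals whose learning you measured kept their companions, so proceed as planned.

Have someone blind to condition score each 30-second tone, stopping at 28 seconds when it ends in shock. Divide immobile time by scored time and multiply by 100. For each mouse, average the first six trials to measure fear gained socially, and the last four to measure direct acquisition. The sixth belongs with the early trials because its score precedes the first paired shock.

Fit a mixed model with condition, trial block and their interaction as fixed effects, and cage and mouse as random effects. The paired versus tone-only contrast tells you whether watching helped. The paired versus unpaired contrast tells you whether the help exceeded the general effect of witnessing distress. Describe both housing arrangements in your methods.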